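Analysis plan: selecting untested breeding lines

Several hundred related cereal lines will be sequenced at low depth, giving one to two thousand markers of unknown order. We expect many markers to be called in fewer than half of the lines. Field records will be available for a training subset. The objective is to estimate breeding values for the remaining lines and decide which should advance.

Decision rule. Cross-validated trait prediction will determine how gaps are filled. Each option will enter ridge regression on the same repeated folds, with marker means as the baseline. We will compare predictive correlations by trait and within subpopulations, since structure can inflate pooled accuracy.

Masked-genotype R² will disqualify no method, even at a median near zero. Heavy missingness depresses that score while also making mean filling most damaging, so multivariate imputation tends to pay most when it looks least accurate. Its advantage in this population remains to be tested.

Processing. Markers missing up to 70% will be retained, and stricter filters will face the same comparison. Training lines and candidates will be imputed jointly, without phenotypes or rounding. From a mean-filled start, a 100-tree regression forest will be fitted to each marker's observed calls from all other markers, updating gaps in order of increasing missingness. Passes will end after ten, or when sum((new − old)²)/sum(new²) first rises, in which case the previous matrix is used. Expectation maximization will substitute if computing time is prohibitive.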